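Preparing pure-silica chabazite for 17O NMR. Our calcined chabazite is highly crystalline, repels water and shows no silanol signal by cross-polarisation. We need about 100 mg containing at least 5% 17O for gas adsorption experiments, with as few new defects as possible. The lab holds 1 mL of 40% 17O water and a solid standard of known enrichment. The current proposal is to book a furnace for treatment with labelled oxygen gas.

Try room-temperature water first. Even with its pores unfilled, this hydrophobic solid admits enough water to break and re-form framework bonds.

1. Predict the enrichment as x = x0 + f(xw − x0), where x0 is the solid's starting 17O fraction, xw is that of the excess water, and f is the fraction exchanged. A week of stirring gives roughly f = 0.4–0.5, or 16–20% 17O here. Preparations vary, so verify yours.
2. Shake the slurry for seven days instead of stirring it. Expect about half the exchange, still enough, with much less damage. Longer contact may add little because uptake can level off.
3. Dry at 80 °C, since enriched liquid swamps the spectrum.
4. Compare short-flip-angle 17O MAS intensity per milligram with the standard, allowing several percentage points of uncertainty.
5. Confirm framework labelling by triple-quantum MAS, which excludes mobile water.
6. Check damage by 29Si NMR and diffraction. These may barely change despite extensive exchange.
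7. Store the product dry, because washing in ordinary water removes label by the same route.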